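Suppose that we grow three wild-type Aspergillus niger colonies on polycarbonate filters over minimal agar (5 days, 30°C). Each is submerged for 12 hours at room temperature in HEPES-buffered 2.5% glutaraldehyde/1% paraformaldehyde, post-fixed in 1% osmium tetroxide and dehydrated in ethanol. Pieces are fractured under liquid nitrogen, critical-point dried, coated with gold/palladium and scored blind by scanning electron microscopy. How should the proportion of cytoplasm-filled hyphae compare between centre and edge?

The proportion of cytoplasm-filled hyphae should be higher at the edge than in the centre.

The colony expands by tip growth, so its margin consists of young hyphae packed with cytoplasm. The central hyphae are up to five days old and have depleted the medium beneath them. Many will have become heavily vacuolated or emptied as their contents were recycled to support growth and sporulation, although some will remain full.

Could fixation and dehydration create this difference by extracting cell contents? They would have to empty whole hyphae, and do so preferentially in the centre. Glutaraldehyde and paraformaldehyde cross-link cytoplasmic proteins into a gel, 12 hours is ample for a thin, submerged colony, and osmium stabilises the membranes before they meet ethanol. Both regions also go through the same solutions. Some shrinkage and loss of small solutes will occur, but shrunken cytoplasm is still readily distinguished from an empty wall in a fractured cross-section. Blind scoring should therefore reveal a real age gradient, with mostly filled hyphae at the margin and more empty profiles centrally.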